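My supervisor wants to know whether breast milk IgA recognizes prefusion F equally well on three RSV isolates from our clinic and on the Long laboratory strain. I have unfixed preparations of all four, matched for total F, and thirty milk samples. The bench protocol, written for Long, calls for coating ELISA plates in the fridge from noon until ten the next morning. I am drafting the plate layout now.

Equal total F does not guarantee equal prefusion F after 22 refrigerated hours. Long may cope, but clinical isolates are often less stable at 4 °C than at 20 °C. A susceptible one might lose roughly half its prefusion index, and I could mistake that handling damage for poor IgA recognition.

So I will coat all four in PBS for two hours in a 20 °C incubator and carry straight on. Brevity matters because some loss happens there too. Blocked plates stay out of the fridge.

Each virus needs its own check, as the conformational evidence is sparse and does not establish what happens on plates. I will sample both temperatures at the start and after 12, 22 and 24 hours, using separate triplicates for prefusion-specific AM22 and for palivizumab, which sees either conformation. With backgrounds removed, my index is AM22/(AM22 + palivizumab). Dividing by that virus's initial index gives relative retention, though not the actual prefusion fraction.

Unless an overnight condition preserves all four, I will coat on assay day, reserving wells for both controls on every plate.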